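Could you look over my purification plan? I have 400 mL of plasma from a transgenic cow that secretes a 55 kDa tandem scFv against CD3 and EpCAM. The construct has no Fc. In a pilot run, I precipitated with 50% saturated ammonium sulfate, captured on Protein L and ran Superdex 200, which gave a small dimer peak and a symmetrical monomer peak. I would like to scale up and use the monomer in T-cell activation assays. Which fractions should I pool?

Add a Protein G step before you choose fractions. Although binding charts list Protein L as negative for bovine immunoglobulin, plasma eluates can contain IgG, albumin–product complexes and a roughly 50 kDa kappa-chain species that hides under the monomer peak.

Neutralize your eluate, exchange it into PBS at pH 7.2, pass it over Protein G and **keep the flow-through**. Most IgG binds, while your product passes because it lacks an Fc. Measure IgG by ELISA, calculate removal as 1 − (IgG mass after / IgG mass before), and check product recovery.

Then run Superdex 200 and examine about 500 ng of each fraction on a silver-stained, nonreducing 8% gel. Compare reduced samples, in which disulfide-linked kappa dimers should fall to about 25 kDa while product stays near 55 kDa. Identify product and albumin by blot, since nonreduced albumin migrates nearby.

Pool the cleanest monomer fractions and leave out the dimer shoulder, where albumin complexes are more abundant. If kappa chains remain, use antigen-negative target cells to check for nonspecific T-cell activation.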